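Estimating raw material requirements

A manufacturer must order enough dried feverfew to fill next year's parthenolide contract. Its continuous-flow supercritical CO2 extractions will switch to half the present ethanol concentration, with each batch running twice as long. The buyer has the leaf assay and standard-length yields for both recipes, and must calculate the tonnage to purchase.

Tonnage equals required product divided by recovered yield per tonne, so establish that yield first. Reducing ethanol can lower the extraction plateau, and assuming an unchanged plateau then leaves the order short.

Collect fractions from both recipes through the doubled duration and fit their plateaus independently. Multiply the low-ethanol standard yield by the gain along its own curve. This factor is around 1.1 if the curve has already flattened, whereas a rising curve may nearly restore the original yield. Neither behaviour is universal, so test the actual leaf at production solvent-to-feed ratios before ordering.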